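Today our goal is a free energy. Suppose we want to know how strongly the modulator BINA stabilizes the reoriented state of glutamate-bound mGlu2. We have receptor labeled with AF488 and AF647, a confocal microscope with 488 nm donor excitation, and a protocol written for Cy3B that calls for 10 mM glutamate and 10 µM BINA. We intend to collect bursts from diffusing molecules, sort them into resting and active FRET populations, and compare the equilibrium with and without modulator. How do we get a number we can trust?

The decision that matters most comes at the bench, where you should use 1 µM BINA. Ten micromolar is fine near 532 nm, but at 488 nm BINA contributes fluorescent background. Dim bursts disappear, and stray donor-channel photons pull apparent FRET down and stoichiometry up. Because this affects only the sample containing modulator, the error enters the very difference you want. With saturating glutamate, 1 µM should preserve both visible bursts and full reorientation.

First, dilute the receptor to 30 to 100 pM in buffered saline at pH 7.4 with 0.005% LMNG, 0.0005% CHS, 0.005% GDN and 10 mM glutamate. Add BINA from a tenfold weaker stock to keep the solvent unchanged.

Second, measure protein-free buffer with and without ligand at the intended laser power. Background must lie well below the burst threshold, roughly one over the maximum interphoton time. For 0.16 ms, that means about 6 kHz.

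Third, correct every channel in every condition with its own rate. Corrected counts equal raw counts minus background rate times burst duration. This arithmetic only repairs bursts you found, which is why we lower the dose beforehand.

Fourth, verify saturation by comparing active fractions at 1 and 10 µM on a green-excited reorientation sensor. A closure sensor cannot tell you, since glutamate already closes most domains.

Finally, take each active fraction f and calculate K = f/(1 − f). For two states, the stabilization is ΔΔG = −RT ln(K with BINA/K without BINA), which becomes poorly determined as f approaches one. Compare dye pairs through populations, since their raw efficiencies differ, and state each dose.

Remember that the background has been described only qualitatively, on one setup, so your blanks are the real test. Nobody has shown that 1 µM is optimal, and a different detergent, agonist or receptor variant calls for another saturation check.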